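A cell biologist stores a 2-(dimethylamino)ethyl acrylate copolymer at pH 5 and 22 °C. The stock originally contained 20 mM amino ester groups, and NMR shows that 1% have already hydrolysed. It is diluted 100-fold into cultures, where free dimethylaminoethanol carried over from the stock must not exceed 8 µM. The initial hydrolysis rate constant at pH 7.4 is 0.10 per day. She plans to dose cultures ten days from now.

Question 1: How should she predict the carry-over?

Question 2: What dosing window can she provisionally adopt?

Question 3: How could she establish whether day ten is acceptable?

Answer 1. Most people would divide the known rate by 250, because pH 5 has that much less hydroxide. This gives 0.0004 per day and a reassuring carry-over of about 3 µM. However, this polymer's hydrolysis slows only about sevenfold in its fast first phase and about twentyfold in the slower phase that follows. The shortcut thus understates the early rate roughly fortyfold. Neighbouring amino groups may create a local environment unlike the bulk solution, although this is unproven. She needs a rate for each phase at pH 5 itself.

Answer 2. Complete hydrolysis would deliver 200 µM, so 8 µM corresponds to a permitted loss of 4%. Convert this to a budget and subtract the existing hydrolysis: B = −ln(0.96) + ln(0.99) = 0.031. With an initial rate k1 of about 0.016 per day, the conservative window is B/k1, or just under two days. That rate is only a starting estimate, applying to 5 mg/mL polymer in deuterated phosphate saline at 22 °C.

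Answer 3. She should take these steps.

1. Prepare the actual formulation and measure the released fraction x by proton NMR immediately, several times on the first day, and daily through day ten.
2. Check pH at every sampling, because the polymer can overwhelm a weak buffer. Phosphate or citrate–phosphate is reported to work better than acetate.
3. Plot −ln(1 − x) against time. Fit slopes k1 and k2, choosing the breakpoint t1 from the data and expecting about one day.
4. Take upper confidence bounds on both rates. If B ≤ k1·t1, the window is B/k1. Otherwise it is t1 + (B − k1·t1)/k2.
5. Confirm the result with a separate batch aged to that expiry.

Day ten is acceptable only if it falls inside the confirmed window. Since the first day can consume half her budget, she should expect to dissolve fresh polymer shortly before dosing.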